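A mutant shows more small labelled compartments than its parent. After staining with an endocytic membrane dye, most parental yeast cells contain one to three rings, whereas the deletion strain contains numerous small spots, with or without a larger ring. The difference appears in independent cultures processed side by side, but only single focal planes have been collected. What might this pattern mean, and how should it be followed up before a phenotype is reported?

The likeliest explanation is vacuole fragmentation, although dye delayed in endosomes can look similar, especially where spots accompany a larger ring.

To distinguish them, collect z-stacks at about 0.3 µm spacing after 30, 60 and 120 minutes of chase, using log phase cells with CMAC or Vph1-GFP as a second marker. Persistent spots with vacuolar markers support fragmentation, whereas spots that fade as rings brighten indicate slow delivery. One or two persistent patches beside the vacuole suggest a class E endosomal compartment, which also traps Vph1. Mount in growth medium, since osmotic changes alter vacuole number.

Before reporting, score at least 100 cells per strain blind in each of three independent cultures, and confirm that restoring the gene rescues the pattern.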